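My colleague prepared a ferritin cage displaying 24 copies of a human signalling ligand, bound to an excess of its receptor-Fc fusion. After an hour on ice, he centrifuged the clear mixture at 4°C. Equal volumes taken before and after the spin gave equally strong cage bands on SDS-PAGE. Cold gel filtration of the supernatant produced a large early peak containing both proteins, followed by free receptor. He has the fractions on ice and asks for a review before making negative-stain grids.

The preparation is sound, and he can go on to microscopy.

With a many-site ligand and a two-armed receptor, a reviewer should ask where the ligand went during the cold spin. BAFF 60-mer mixed with excess atacicept, for example, ends up almost wholly in the pellet. That material dissolves into intact, coated particles at room temperature, so it is recovered by warming the pellet and keeping the chromatography warm. The warning signs are a heavy precipitate and a supernatant stripped of ligand.

Here the mixture was clear, and the cage band was as strong after centrifugation as before. The cages therefore remained in solution in the cold, and the supernatant was the right material to load. There is no reason to repeat the work at room temperature.

I recommend finishing in the ordinary way.

1. Choose fractions from the early peak that contain both proteins and are well separated from free receptor. They can stay on ice while he sets up, and should be used fresh.
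2. Measure their concentration and dilute a portion in column buffer to about 20 µg/ml just before use.
3. Apply a few microlitres to a glow-discharged carbon grid, blot, stain with 2% uranyl formate and let it dry. Adjust the dilution if particles are crowded or sparse.
4. Make a matching grid of the ligand-bearing cage without receptor.
5. Image several areas of each grid at the same magnification. Look for individual cages with extra material around their edges, and compare diameters between the samples.
6. Record how often particles occur in clusters, as well as choosing good fields for figures.

The last two steps answer what the column could not. An early peak containing both proteins supports binding, but it can hold either single decorated cages or small soluble aggregates. He should describe the sample as individual complexes once the micrographs show them.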